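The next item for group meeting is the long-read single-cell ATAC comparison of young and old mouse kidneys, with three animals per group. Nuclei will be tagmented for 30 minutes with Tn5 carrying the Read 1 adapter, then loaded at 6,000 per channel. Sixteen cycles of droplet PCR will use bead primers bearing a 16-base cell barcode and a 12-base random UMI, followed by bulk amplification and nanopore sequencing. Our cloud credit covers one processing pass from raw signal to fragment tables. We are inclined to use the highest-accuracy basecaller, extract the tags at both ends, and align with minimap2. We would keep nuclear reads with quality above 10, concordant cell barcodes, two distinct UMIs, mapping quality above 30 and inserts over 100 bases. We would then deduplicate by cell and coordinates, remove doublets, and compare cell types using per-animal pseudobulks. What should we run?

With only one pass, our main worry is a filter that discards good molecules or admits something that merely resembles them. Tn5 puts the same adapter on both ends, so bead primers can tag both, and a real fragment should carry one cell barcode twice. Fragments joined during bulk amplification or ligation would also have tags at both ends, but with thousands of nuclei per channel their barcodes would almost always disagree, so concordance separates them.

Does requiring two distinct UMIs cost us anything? That depends on whether a good fragment can get its second tag without a second primer. With one adapter, the two ends of each strand are complementary. A strand tagged only at its 5′ end could therefore close into a hairpin, letting its 3′ end extend across its own UMI and barcode. The product would be an ordinary insert with the same UMI at both ends. Fresh primers compete with this route, so we cannot calculate its share, but the rule could discard much of the library on our only pass.

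It also buys us little. Barcode concordance already catches most chimeras, and deduplication by cell and coordinates needs no UMIs.

We should drop the distinct-UMI requirement and keep both matched and unmatched reads, recording both UMIs in the fragment tables so that we can see the split. The highest-accuracy basecalling, minimap2 alignment, other filters, deduplication, doublet removal and per-animal pseudobulks can run as proposed.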